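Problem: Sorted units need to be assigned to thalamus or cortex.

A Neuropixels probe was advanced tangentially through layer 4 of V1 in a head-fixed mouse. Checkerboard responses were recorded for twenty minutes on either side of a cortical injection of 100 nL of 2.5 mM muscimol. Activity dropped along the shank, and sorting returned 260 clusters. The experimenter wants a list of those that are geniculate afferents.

Solution: Select units that combine an axonal waveform with some surviving activity amid nearly silent neighbors. Do not demand a steady rate. Afferents themselves may slow by about 80%, so that requirement files them under cortex.

1. Recover clusters rejected only for low amplitude, extra peaks or broad spread.
2. Correct channel sampling offsets and average the raw spike band. View several milliseconds, clipped near 5 µV. Flag brief spikes trailed by a second peak exceeding 1 ms and 10 channels.
3. Exclude poorly silenced stretches and units that changed shape.
4. Calculate the after/before rate ratio. Values near 0.2 for afferents and 0.02 for local cells are rough guides, with no validated boundary between them, so compare within the session.
5. Where possible, inject tetrodotoxin into the dLGN (100 nL, 100 µM) after the muscimol. True afferents should stop firing.

Without step 5, report matches as putative. Assign no label when waveform and firing disagree. Not every laboratory sees the same suppression, so measure it in confirmed afferents on your own rig.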